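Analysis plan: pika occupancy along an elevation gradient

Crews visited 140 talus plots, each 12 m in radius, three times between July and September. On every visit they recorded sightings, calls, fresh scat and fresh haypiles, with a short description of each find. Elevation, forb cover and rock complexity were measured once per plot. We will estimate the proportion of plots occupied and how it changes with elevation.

Merging signs into one detection would accept every misplaced call and misjudged old pellet, which tends to inflate occupancy and can flatten the elevation effect. Separating signs helps little unless errors are also modeled.

We will first grade individual observations from their descriptions. Confident sightings, fresh mucus-bound scat, and fresh scat found with a fresh haypile will count as unambiguous. Other fresh scat, lone haypiles and calls will be ambiguous. Old sign and calls not clearly inside will score zero.

Each plot will have a state z ~ Bernoulli(ψ), with logit(ψ) depending on elevation. Each visit's binary record of sign s will follow Bernoulli(z·p_s + (1−z)·f_s), giving every sign its own true (p) and false (f) detection probabilities. Unambiguous records will have f = 0, confirming occupancy and allowing the two rates to be distinguished.

We will fit by MCMC, run posterior predictive checks by sign, and compare against pooled and error-free fits. Because the scat-plus-haypile rule rests on expert judgment, we will also refit without it.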